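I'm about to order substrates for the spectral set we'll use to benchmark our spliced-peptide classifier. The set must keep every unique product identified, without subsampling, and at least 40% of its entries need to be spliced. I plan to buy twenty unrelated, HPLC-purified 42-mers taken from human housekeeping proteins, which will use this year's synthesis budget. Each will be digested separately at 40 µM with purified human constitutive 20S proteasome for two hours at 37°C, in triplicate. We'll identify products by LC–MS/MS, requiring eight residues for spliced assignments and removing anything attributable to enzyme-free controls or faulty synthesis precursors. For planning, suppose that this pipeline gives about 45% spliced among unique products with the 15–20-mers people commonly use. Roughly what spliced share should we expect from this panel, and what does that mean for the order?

The 45% figure belongs to short substrates, and I would not expect it to carry over to 42-mers. It is tempting to predict a rise, since longer sequences offer far more fragment pairs to join. But your set counts identified products, and most possible splices will never be abundant enough to give a usable spectrum.

Ordinary fragments are generally much more abundant, so their count depends more directly on how many the sequence allows. Taking eight to fifteen residues as an illustrative window, an 18-mer contains 60 contiguous fragments and a 42-mer contains 252. That is about four times as many, before counting longer products. Short substrates thus tend to flatter the spliced share by offering few ordinary products.

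Splicing still requires a fragment to attack the acyl-enzyme intermediate before water does. A longer substrate offers more cleavage sites, but spreads those rare events over more partners, leaving many products below detection. If identifiable splices grow roughly with length, by about 2.3 times, while ordinary products grow four to six times, your 45 spliced and 55 ordinary entries become about 105 and 220 to 330. That gives roughly 25 to 30% spliced. This is a scaling estimate, so I am unsure of the exact share, but I think missing 40% is considerably more likely than reaching it.

Your controls and precursor filtering remove false splices, and the eight-residue rule is already in the baseline, so neither offers a gain. Triplicates mostly repeat the same chemistry, and twenty unrelated sequences average out sequence effects while sharing the same length effect. Since every product must stay, you cannot repair the ratio afterwards.

I would change the order to 15–20-mers from the same proteins, where your planning figure applies. Because 45% leaves only a modest margin, buy four or five first and run them through the full pipeline, then spend the remaining budget once their pooled share clears 40%.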